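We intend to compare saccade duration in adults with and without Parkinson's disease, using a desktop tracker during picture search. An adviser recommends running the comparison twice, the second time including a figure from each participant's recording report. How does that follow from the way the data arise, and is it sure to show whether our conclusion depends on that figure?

Saccades are reconstructed from valid samples, so unequal loss makes group carry information about tracking too. Define L = 100 × invalid/total samples. If duration = a + b·group + cL, the unadjusted difference equals b + cΔL, where ΔL is the groups' mean loss difference. One fit hides that mixture.

So yes, fitting with and without L reveals sensitivity to overall loss, though neither fit is proven more accurate. In childhood ADHD headset searches, adjustment can make differences inconclusive with accepted recordings typically losing about 1%. Check yours likewise. If loss differs, even through disease, report both estimates and intervals, and call a fading difference entangled with tracking quality rather than disproved.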